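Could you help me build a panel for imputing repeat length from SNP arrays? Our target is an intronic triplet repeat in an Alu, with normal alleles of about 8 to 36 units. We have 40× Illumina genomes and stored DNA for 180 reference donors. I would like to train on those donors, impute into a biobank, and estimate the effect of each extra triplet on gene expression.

Ordinarily you would train on short-read repeat calls, but here they may misstate most carriers of longer alleles, because few reads span the repeat and anchor in its Alu flanks. Your panel would inherit those errors.

Take only SNP haplotypes from the genomes. For all 180 donors, amplify from unique flanks, sequence deeply with long reads, and genotype with TRGT. Include apparent homozygotes, which can hide a missed allele. Even deep nanopore counts can be offset, so use one basecalling model and check a subset by capillary sizing before training.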